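**Light and a para-aminoblebbistatin cytokinesis block**

Sea urchin embryos arrested at first cleavage with the myosin II inhibitor para-aminoblebbistatin start constricting promptly under 5–7 minutes of intense white fiber-optic light, without washout, and can complete division. This rests on qualitative observation, so don't count on a particular fraction dividing. If you treat the drug as photostable and assume that any illumination is harmless, you risk mistaking released embryos for a failed block.

**Why it happens**

The cause is not established. Light may inactivate the drug, or heat from the lamps may let partly inhibited embryos constrict. Control both light and temperature.

**Holding the block**

Use 100 µM, which prevents division. At 50 µM, embryos furrow substantially, although most fail to divide. For *Strongylocentrotus purpuratus* at 10–15°C, a workable method is to vortex the drug rapidly into calcium-free seawater, start treatment 60 minutes before first cleavage, and protect the culture from light. Follow timing in solvent-treated siblings, and inspect aliquots of treated embryos at low magnification.

Blocked embryos can elongate and flatten at the equator, typically 20–30 minutes after controls divide. They can also constrict slightly, and they become binucleate. These changes don't mean that the block has failed or been released.

**Releasing it**

Image the arrested embryos, illuminate them with the drug still present, and image again. One setup that works is four light guides from two high-intensity fiber-optic illuminators at maximum, for 5–7 minutes, at 140–160 minutes after fertilization. These values are not thresholds, so a shorter or dimmer exposure isn't necessarily safe.

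**Checking your own light**

Release is known for this species under deliberate, intense illumination. Whether it happens under ordinary room or transmitted microscope light, under fluorescence excitation, or in other species and cells is not established. Whatever your system, split arrested samples between your actual illumination and darkness at the same temperature, watching for lamp heating. Confirm that solvent controls have divided, then score both groups at the same time. Count pronounced furrowing or completed division as escape, but not slight constriction.

If both groups escape, check dose, dissolution and timing. If neither does, that exposure is usable for viewing but not for release. If only the lit group escapes, don't use that exposure on samples that must stay arrested. First try reducing light and heat, repeat the comparison, and take your endpoints from unexposed aliquots.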